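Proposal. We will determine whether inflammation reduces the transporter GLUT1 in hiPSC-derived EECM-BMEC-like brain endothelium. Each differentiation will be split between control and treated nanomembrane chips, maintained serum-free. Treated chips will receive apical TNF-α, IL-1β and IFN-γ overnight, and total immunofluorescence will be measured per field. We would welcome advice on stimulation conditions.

Review. Batch variation would be the usual objection, but splitting each differentiation answers it. My concern is the open choice of how hard to push cells that must still be present next morning. Conventions from elsewhere can exceed their endurance. For example, the standard three-week wait for a calcium indicator to express can outlast the cerebellar interneurons carrying it, which die for unknown reasons.

If you borrow the usual 1 to 10 ng/ml, vanished endothelium will dim your fields and look like GLUT1 downregulation. These cultures are unusually sensitive, though the reason is unsettled: about 10 pg/ml per cytokine activates them, 25 pg/ml breaks most barriers, and 50 to 100 pg/ml strips away cells.

Please add an overnight titration at 0, 1, 10, 25, 50 and 100 pg/ml. Expect to adopt 10 pg/ml, and confirm ICAM-1 induction, live coverage of the whole membrane and preserved nuclear counts before interpreting GLUT1.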